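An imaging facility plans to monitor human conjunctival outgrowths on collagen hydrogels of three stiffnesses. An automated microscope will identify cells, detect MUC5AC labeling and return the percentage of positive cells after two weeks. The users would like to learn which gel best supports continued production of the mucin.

Most people would begin by ranking the gels on percent positive. Consider, though, how the software gets that figure. It scores each cell as one above a brightness cutoff and zero below it, then averages. Any loss of antigen that leaves a cell above the cutoff is invisible, and molecular size never enters the calculation.

On plastic in keratinocyte serum-free medium, human bulbar outgrowths keep staining and shedding mucin at day 14, with no detectable MUC5AC transcript and hardly any full-size protein in lysates. Whether hydrogels change this is unsettled, so start with a measure that preserves amount and size.

Blot reduced day-7 and day-14 lysates from a 3–8% Tris-acetate gel loaded with 12 µg per lane. Integrate the MUC5AC smear at roughly 500 kDa, divide by the load, and divide by the corresponding value for that donor's fresh dispase-isolated cells.

Test the microscope's figure against RT-qPCR in one donor's fresh cells and day-14 sister wells, with a staining control lacking primary antibody. If transcript drops much further, the figure exaggerates production. Rank the gels by retained full-size protein.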